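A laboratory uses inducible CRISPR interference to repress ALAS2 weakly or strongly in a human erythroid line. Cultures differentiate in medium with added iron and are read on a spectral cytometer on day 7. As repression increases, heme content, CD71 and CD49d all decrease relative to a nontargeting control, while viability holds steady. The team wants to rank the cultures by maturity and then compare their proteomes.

**Question 1. Does the graded decline in two markers show that stronger repression gives more mature cells?**

No. In heme-deficient, iron-loaded erythroblasts, both markers can decline while maturation is held back. A graded disturbance could produce a graded bias on any cytometer. Although CD49d is not a classical iron-regulated protein, the same perturbation may shift it along with CD71. So far, the team can report only that both markers are lower and may not reflect stage under these conditions.

**Question 2. How should the ranking be established and checked?**

Morphology should decide it. Prepare May-Grünwald-Giemsa cytospins at each repression level, and have a blinded observer classify cells as proerythroblasts or basophilic, polychromatic or orthochromatic erythroblasts. Size and nuclear condensation deserve most weight, because low heme alters cytoplasmic staining.

Then examine iron with a labile iron probe and Prussian blue, in medium with and without the supplement. A ring sideroblast has five or more granules around at least a third of the nucleus.

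Finally, supply 1 mM 5-aminolevulinic acid during differentiation to bypass ALAS2, and score again. If heme and mature forms increase while rings decrease, heme deficiency is a supported cause of impaired maturation. Heme recovery alone does not establish stage. These checks matter because morphology is fallible and the evidence for marker reversal is limited. Any conflict with the spectral data belongs in the report, and statements about speed require several time points.

**Question 3. If the repressed cultures prove less mature, what control does the proteomics need?**

It needs nontargeting cells harvested earlier, since identical marker gates could capture different stages. Sample the control on days 4, 5 and 6, for example, and select a harvest whose morphology is no more advanced than that of the repressed culture being compared. If a protein is still reduced against that sample, delay alone is an unlikely explanation. Every additional assay needs its own such comparison.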